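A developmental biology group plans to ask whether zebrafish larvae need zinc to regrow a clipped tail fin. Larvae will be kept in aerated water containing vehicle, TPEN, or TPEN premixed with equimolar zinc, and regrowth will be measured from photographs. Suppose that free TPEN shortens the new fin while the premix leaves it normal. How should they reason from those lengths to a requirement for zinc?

Begin with what each treatment changes.

1. The difference between TPEN and vehicle reflects everything TPEN does, including the removal of any metal that the fin needs.

2. Zinc is only one candidate. In aerated, zinc-free buffer, TPEN takes nearly all the Cu(I) from the strong ligand bathocuproine disulfonate within minutes. Oxygen drives the transfer by converting bound Cu(I) into the far more stable Cu(II) complex. TPEN also lowers copper and manganese in copper-loaded fibroblasts.

3. Free zinc at a cytosol-like 1 nM holds capture in buffer to about a tenth over a few minutes. Copper loss in larvae is therefore something to anticipate and measure.

4. Equimolar zinc preloading blocks copper capture over minutes in buffer. If, as seems likely, the reason is zinc's slow release, the premix is simply a chelator whose binding site is unavailable.

5. A zinc requirement and a copper requirement can thus predict the same photographs, with short fins under TPEN and normal fins under the premix. That comparison asks only whether unoccupied chelator is needed.

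6. Separating the two requires a treatment for which their predictions differ. The first to try is PSP-2, a membrane-permeant Cu(I) chelator that lowers copper in copper-loaded fibroblasts while sparing zinc, iron and manganese. Run it beside vehicle and TPEN, after finding a dose that larvae tolerate.

7. PSP-2 needs its own control, so add a group given PSP-2 preloaded with equimolar Cu(I). Score survival and health in all groups, since that complex could itself do harm.

8. A chelator that removes nothing tests nothing. Measure larval metals by inductively coupled plasma mass spectrometry, remembering that it reports totals rather than mobile pools.

The decision follows. If free PSP-2 impairs regrowth and the loaded form is inactive and nontoxic, the group should pursue copper, allowing that zinc may contribute. If copper falls and fins regrow normally, they should check manganese and manipulate a zinc transporter before naming zinc. Until then, they should call the effect probably metal-dependent.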